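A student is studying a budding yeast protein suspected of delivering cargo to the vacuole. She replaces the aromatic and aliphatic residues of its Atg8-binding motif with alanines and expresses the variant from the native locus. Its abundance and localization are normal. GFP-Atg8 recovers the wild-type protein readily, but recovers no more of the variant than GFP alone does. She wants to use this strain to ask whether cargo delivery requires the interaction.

Such a loss of signal arises because the two replaced side chains normally occupy hydrophobic pockets on Atg8. In human cells, which have six ATG8 paralogs, a double-alanine mutant can lose LC3B yet keep functioning through the others. There, one also deletes the core with its C-terminal flank and tests both mutants against all six. Budding yeast has only one Atg8, so this pull-down has already covered the whole family. The student should proceed with her mutant and compare its cargo delivery with that of wild type.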